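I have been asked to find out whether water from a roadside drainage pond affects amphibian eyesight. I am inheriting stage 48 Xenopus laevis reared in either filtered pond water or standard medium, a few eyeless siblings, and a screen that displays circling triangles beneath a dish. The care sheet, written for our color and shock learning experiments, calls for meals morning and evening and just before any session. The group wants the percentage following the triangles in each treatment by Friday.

What has to happen for me to score an animal as following? It has to swim, and then it has to go the right way. So my percentage is the fraction scorable times the fraction of scorable animals following. If half of them sit still, the score halves with no change in eyesight, and sitting still is what full tadpoles often do. I could exclude those animals, but I would be throwing away much of my sample.

That means I cannot use the care sheet as written. Its extra meal is there because hungry tadpoles fail at avoidance learning. For this job, I need about a day without food.

On Wednesday I will finish the last meal by ten and move every group into fresh, food-free water of its own type, since they would go on filtering whatever was left in the old tanks. I will label the tanks so that nobody feeds them that evening or on Thursday morning.

At ten on Thursday, I will put three to five animals in each 15 cm dish, still without food, and run the triangles near the rim at about 18 degrees per second. After 15 minutes I will mark each as clockwise, counterclockwise or other, meaning still, crossing the center or colliding. Then I will reverse the rotation, score after another 15 minutes, and average the two following fractions. Everyone gets fed straight afterward. Any animals going on to training will get a day or two of normal meals, which is my best guess at recovery, plus food before and during the session.

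I expect most normal animals to follow, and somewhat under half of the eyeless ones to match by chance. If a group scores low, I will count its motionless animals and look for stray food before blaming the pond.

The 24 hours comes from experience with animals kept at 16°C, and nobody has established the best length. Ours may get hungry sooner if they are warmer, so I will try the fast on a few spares first and check that they swim and stay healthy.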